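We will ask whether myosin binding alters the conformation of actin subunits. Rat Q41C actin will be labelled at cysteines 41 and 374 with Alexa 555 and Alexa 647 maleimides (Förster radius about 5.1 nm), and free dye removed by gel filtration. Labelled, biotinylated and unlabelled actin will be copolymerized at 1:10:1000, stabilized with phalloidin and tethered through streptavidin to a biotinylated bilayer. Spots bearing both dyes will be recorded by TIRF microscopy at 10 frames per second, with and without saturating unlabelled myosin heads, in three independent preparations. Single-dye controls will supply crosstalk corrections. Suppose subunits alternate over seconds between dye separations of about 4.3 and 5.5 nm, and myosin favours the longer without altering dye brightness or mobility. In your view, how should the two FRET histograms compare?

Your two distances lie on either side of the Förster radius, where FRET is most sensitive. Using E = 1/[1 + (r/R₀)⁶], 4.3 nm gives an efficiency of about 0.74 and 5.5 nm gives about 0.39. States lasting seconds span tens of your 100 ms frames, so few frames will average the two.

The main thing I would weigh is whether a spot could contain several labelled actins, particularly since residue 41 lies close to residue 374 of the next subunit along the strand. At one labelled subunit per thousand, however, the chance that any of the four nearest neighbours is labelled is only about 0.4%, assuming random incorporation. That is far too rare for transfer between subunits to create a major peak.

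Sharing a diffraction-limited spot is more common. With about 370 subunits per micrometre, you will have one labelled actin every 2.7 µm on average, so roughly 10–20% could have an unresolved companion on well-separated filaments. These companions are nearly always too distant for transfer, but can lower the apparent efficiency or make a donor-only and an acceptor-only subunit look like a pair near zero FRET. You can reject most by brightness and bleaching steps, and they would not produce a myosin-dependent exchange between the two main peaks.

You should therefore see two peaks, near 0.74 and 0.39, at the same positions in both histograms. With myosin, the low-FRET peak should gain area at the expense of the high-FRET peak, lowering the mean, and the high peak may shrink to a shoulder if the preference is strong. Matching those absolute values requires correcting for relative dye brightness and detection efficiency as well as crosstalk. Build the histograms from frames before bleaching, since averaging whole traces would merge the states. This pattern would indicate that myosin shifts an existing conformational equilibrium towards the longer separation.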